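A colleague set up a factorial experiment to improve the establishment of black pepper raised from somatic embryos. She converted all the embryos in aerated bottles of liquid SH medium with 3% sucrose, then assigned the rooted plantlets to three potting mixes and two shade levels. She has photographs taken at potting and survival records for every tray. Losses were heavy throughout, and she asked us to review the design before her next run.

Most people would first add a rooting passage on solid charcoal medium. Even with that extra step, expect to lose around half of black pepper plantlets converted on sucrose. They leave the liquid with weak taproots and a tendency to glassiness. Every treatment in this design shared that handicap, so no comparison among trays could reveal it.

The next run should make conversion sugar the main factor. Glucose promotes a thick, branched taproot, which allows almost all plantlets to survive direct potting under controlled conditions.

She should continue multiplying on 1% sucrose, then allocate at least three bottles to hormone-free SH containing only 3% glucose and three to her present recipe. After a medium change on day 15, she should record glassiness and taproot thickness and branching around day 30. All plants can then share one sand and soil mix, with 15 days under moistened clear bags. The response to analyse is conversion fraction times survival fraction for each bottle.

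The sucrose control matters because support is limited to two related varieties and does not include aerated bottles.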